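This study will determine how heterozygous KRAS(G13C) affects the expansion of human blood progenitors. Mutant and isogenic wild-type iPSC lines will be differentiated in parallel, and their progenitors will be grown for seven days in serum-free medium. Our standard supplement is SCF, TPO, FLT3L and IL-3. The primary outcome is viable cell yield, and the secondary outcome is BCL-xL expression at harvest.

A conclusion drawn from the standard supplement alone could wrongly label the mutation a general growth defect. Mutants tend to yield fewer cells than wild type when IL-3 is present, yet cycle and survive better in SCF plus FLT3L. We will therefore report the genotype effect separately for each medium.

Equal numbers of sorted lineage-negative CD34+CD43+ cells will receive single cytokines, SCF plus FLT3L, that pair with IL-3, or the full supplement. Yield will be calculated as viable events × beads added / bead events. The primary analysis will ask, within each donor, whether adding IL-3 moves the mutant-to-wild-type yield ratio below one.

To explain the counts, we will measure EdU incorporation, Annexin V/7-AAD staining and sub-G1 fractions in lean and rich media, retaining dying cells in the death analyses. BCL-xL will not count as evidence of better population survival, because it describes only the cells that remain.

The supporting evidence is narrow and results differ between laboratories, so we will establish both direction and size in our own independent differentiations.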